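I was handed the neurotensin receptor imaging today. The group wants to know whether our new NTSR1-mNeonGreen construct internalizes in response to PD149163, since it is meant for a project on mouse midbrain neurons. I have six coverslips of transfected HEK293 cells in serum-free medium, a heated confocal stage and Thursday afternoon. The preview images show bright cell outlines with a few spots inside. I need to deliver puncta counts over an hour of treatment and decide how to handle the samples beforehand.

I should simply equilibrate the coverslips in warm, drug-free imaging buffer, take a baseline and add the agonist.

I did consider whether they need an antagonist first. That matters in acute brain slices, where cutting probably releases the tissue's own neurotensin. Receptors then move inside before the first image, leaving a smaller response to measure. For slices I would put 1 μM SR48692 in the holding solution and remove it only at imaging.

But my samples are HEK293 cells in serum-free medium. Nothing gets sliced, and there are no peptide-filled terminals around them. An antagonist would have nothing to guard against and would give me a washout to worry about.

On Thursday, then, I will choose moderately expressing cells, collect a starting stack, apply 10 μM PD149163 and image every 15 minutes for an hour. Three coverslips will get agonist and three will get vehicle. I will keep the detection threshold fixed and compare each cell with its own starting count. A few internal spots are ordinary in transfected cells.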